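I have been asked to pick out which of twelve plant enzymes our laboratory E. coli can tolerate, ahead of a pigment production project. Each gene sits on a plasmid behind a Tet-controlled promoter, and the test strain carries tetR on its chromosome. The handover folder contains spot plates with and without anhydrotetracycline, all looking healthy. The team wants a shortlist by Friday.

Healthy spots only show tolerance of whatever induction delivered. TetR might still be limiting expression, and extra inducer wouldn't settle that. I'll put all twelve plasmids into the TetR-free parent and calculate colonies per microgram relative to empty vector, checking DNA quality in the uninduced TetR strain. A repeatable hundredfold or greater loss will flag an inhibitor, but tenfold won't persuade me. That boundary comes from limited mycobacterial evidence, so I'll check it with replicates and a known inhibitor. Only constructs that also transform and grow normally without TetR make my shortlist.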